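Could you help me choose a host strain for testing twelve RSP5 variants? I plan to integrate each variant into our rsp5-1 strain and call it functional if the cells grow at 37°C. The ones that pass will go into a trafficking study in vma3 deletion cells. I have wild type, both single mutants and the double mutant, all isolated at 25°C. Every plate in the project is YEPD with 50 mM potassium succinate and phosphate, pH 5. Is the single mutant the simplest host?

On those plates, even an inactive variant could pass. YEPD buffered to pH 5 suppresses rsp5-1, so expect your host to grow at 37°C without any help. It is the rsp5-1 vma3 double mutant that should grow very poorly there.

1. Spot wild type and rsp5-1 on buffered and unbuffered YEPD at 25°C and 37°C. The mutant should fail only on the warm unbuffered plate. If it grows there too, check the strain and incubator.
2. Once that pattern holds, test your variants in the single mutant on unbuffered YEPD, with empty vector and wild-type RSP5 as controls.
3. To test function in cells lacking the V-ATPase, use the double mutant at pH 5 and 37°C. Put wild type and both single mutants on the same plate. Full rescue should bring growth to about the level of vma3 alone.
4. Assay trafficking separately, since a variant can support growth without restoring every function.

The evidence for suppression is qualitative and comes from one laboratory, so let your first plates settle the choice.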